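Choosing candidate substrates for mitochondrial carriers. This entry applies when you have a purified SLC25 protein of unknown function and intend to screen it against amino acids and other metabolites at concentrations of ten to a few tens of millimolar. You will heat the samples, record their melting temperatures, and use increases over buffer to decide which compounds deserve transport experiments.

Melting temperatures rise when compounds favour the folded protein over its unfolded form. Substrates can do this, but glycine and alanine at 10 to 50 mM also stabilize carriers whose substrates are unrelated. A reproducible increase is therefore insufficient to show recognition.

1. Select several family members with known, unrelated substrates. Their responses are the essential check on whether a hit is particular to your target.
2. Match buffer, detergent and lipid across all proteins, since these can influence the shifts.
3. Test the hits and glycine on every protein at 10 and 50 mM, in triplicate. Glycine probes the shared response.
4. Subtract each protein's own no-compound melting temperature, because baselines differ.
5. Compare proteins at each concentration. Apply no fixed cutoff or correction, as true substrates can give under two degrees and the background may vary by protein.
6. Discount shifts that unrelated carriers roughly match, which are likely to be general stabilization. If this removes every hit, record no convincing candidate and extend the library.
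7. Advance to transport assays any compound, including glycine or alanine, whose shift is exclusive to the target or clearly larger there.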